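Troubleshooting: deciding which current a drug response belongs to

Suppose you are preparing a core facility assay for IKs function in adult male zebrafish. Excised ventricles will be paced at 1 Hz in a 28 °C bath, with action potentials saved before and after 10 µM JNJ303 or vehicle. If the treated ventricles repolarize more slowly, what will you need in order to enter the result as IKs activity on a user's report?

You will need a different test. JNJ303 slows repolarization here at a dose that has almost no effect on expressed zebrafish Kv7.1/KCNE1. Base the assay on chromanol 293B, which inhibits that channel, with IKr blocked.

1. Read action potential duration at 25% and 80% repolarization. Subtract APD25 from APD80 to estimate phase 3.
2. Pretreat with 10 µM E4031 for 30 minutes, and reset the baseline.
3. Switch to E4031 plus 100 µM chromanol, sampling at 10, 20 and 30 minutes. Include ventricles exposed to each compound separately.
4. At each time, compare chromanol's percentage APD80 prolongation with and without E4031. Look for a small effect becoming about twice as big. JNJ303's effect does not grow, but the contrast is statistically unconfirmed, so growth is only supporting evidence.
5. To check channel block directly, clamp oocytes carrying 50 ng of zebrafish cRNA, both KCNQ1 alone and KCNQ1 with KCNE1 at 3:1 by weight. Span 0.01 to 100 µM, including the assay concentration.

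If a run was done without E4031, compare its APD25 and phase 3 changes with time-matched vehicle and 100 µM chromanol. A mainly phase 3 delay could be IKs or IKr, so follow it with E4031 and voltage clamp. A mainly APD25 delay, typical of JNJ303, should stay unassigned. Another, unknown target is the probable source of JNJ303's effect, but this comparison cannot eliminate block of native channels low in KCNE1. If the changes resemble vehicle, repeat with E4031, remembering that even a second negative does not rule out IKs.

Recheck these patterns before offering the assay for females, larvae, or other rates or temperatures. Enter IKs on the report when the response is enhanced by E4031, arises late and matches block of the zebrafish channel. For any other prolongation, enter its size alone.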